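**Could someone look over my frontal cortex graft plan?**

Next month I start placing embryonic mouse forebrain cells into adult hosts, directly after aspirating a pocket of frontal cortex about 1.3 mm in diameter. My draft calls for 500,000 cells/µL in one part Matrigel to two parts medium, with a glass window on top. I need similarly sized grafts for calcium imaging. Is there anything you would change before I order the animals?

A dense fetal cell suspension in a small cortical pocket can set at only about 2 mg/mL Matrigel protein, beneath the familiar 3-4 mg/mL guideline. I would therefore change your ratio to 1:4, mix it cold, and wait 10-30 minutes before placing the window. Your 1:2 sounds safer, but both it and 1:3 often leave gaps and uneven graft sizes. Thinning to 1:5 sacrifices size, with a possible gain in vessels. The data are slim and labs differ, so try 1:4 beside 1:3 and 1:5 with your own stock, inspecting size, edges and vasculature after a fortnight.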